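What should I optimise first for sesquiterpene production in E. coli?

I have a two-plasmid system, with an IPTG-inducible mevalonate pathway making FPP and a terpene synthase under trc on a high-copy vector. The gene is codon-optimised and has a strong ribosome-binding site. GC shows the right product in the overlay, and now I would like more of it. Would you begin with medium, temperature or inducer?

Put the synthase under T7 and use a DE3 version of your strain before tuning any of those. Keep that gene alone on the higher-copy ColE1-type plasmid, with the upstream pathway on medium-copy p15A under something moderate like lacUV5. The host matters because T7 promoters need T7 RNA polymerase.

Despite your codons and ribosome-binding site, trc may be making too little enzyme. FPP that goes unused inhibits mevalonate kinase, so additional synthase probably improves supply as well as conversion. An inducer screen alone falls short because IPTG turns up both halves of your system at once.

Transform your existing trc plasmid into the same DE3 host with the same pathway plasmid as a control. Try a few IPTG concentrations and measure product on days one, two and three, correcting for lost overlay solvent. If you can, look for soluble synthase rising and FPP falling too.

A responsive enzyme can give about three times the titre, while another may gain only 20% or so. Support is limited to a few synthases in batch culture, so rely on your control, and do not assume this carries over to strains using only the native MEP pathway.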